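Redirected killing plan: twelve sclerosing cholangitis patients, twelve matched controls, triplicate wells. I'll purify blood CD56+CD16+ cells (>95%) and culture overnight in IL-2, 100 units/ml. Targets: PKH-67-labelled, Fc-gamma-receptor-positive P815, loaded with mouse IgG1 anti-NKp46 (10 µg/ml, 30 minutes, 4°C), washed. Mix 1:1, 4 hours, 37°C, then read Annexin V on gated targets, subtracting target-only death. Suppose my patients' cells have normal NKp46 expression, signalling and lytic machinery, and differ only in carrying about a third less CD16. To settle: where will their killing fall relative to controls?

Let's follow a patient's NK cell. We purify it and leave it overnight in IL-2, so by morning it is primed and somewhat readier to kill even uncoated P815. A control cell gets the same boost. Next it meets a target holding antibody by the Fc end, with the binding arms facing outward. Its NKp46 clusters, its granules polarise within minutes, and over the following hours the target exposes phosphatidylserine. We have assumed that all the machinery for this is normal.

Does the cell ever notice its missing CD16? It would if the antibody's Fc provided a substantial second trigger. But human CD16 binds mouse IgG1 poorly, and the Fc of each bridging antibody is already held by the mouse receptor on P815. Even if CD16 supplied a tenth of the killing, a rough and generous allowance, losing a third would cost only about three percent of the total. That would disappear into donor variation.

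Now let's follow the target through its wash and warming. Its Fc receptors have low affinity, so some antibody comes off while it waits. If nearly all were lost, we would be comparing background killing. However, modest amounts can trigger a primed NK cell, and multiple bridges stabilise a contact once it forms. Antibody loss could narrow our window, but it favours neither group provided the waits match. We should mix promptly after washing and include NK cells with isotype-loaded targets, since subtracting target-only death leaves antibody-independent killing in the result.

So we expect the patients' killing to be about the same as the controls', with overlapping values for corrected Annexin V positivity. The Fc receptor this assay depends on belongs to the P815 cell, while the NK cell is triggered through NKp46, so carrying a third less CD16 should make no detectable difference.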